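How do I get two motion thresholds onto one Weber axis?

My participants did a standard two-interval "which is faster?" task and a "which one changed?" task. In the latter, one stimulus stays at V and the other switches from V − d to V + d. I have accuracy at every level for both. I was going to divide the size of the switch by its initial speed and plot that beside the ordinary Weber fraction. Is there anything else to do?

Best answer: Plot d/V instead, which is final speed minus V, divided by V. Put it beside Δ/V, where Δ is your ordinary test speed minus V, taking both thresholds at the same percent correct.

Participants can solve your task by asking which stimulus finished faster, and that difference is just d. Suppose someone does this with an ordinary Weber fraction of 0.20. Your formula gives 0.40/0.80 = 0.50, with no loss of sensitivity at all. You can also report 2d, clearly labelled, but a deficit found only there doesn't establish poorer speed perception.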